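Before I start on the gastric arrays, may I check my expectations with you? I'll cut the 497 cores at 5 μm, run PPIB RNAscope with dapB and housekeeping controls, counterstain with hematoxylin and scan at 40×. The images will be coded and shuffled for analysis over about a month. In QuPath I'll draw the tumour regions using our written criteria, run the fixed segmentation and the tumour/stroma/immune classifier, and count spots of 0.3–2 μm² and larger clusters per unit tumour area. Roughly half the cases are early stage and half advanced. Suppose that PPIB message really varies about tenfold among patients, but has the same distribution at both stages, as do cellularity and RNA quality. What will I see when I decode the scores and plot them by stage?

With message, cellularity and RNA quality distributed equally, a systematic difference could appear only if the measurement treated the two stages differently.

One possibility is that region drawing drifts over the month. Because the images are coded and shuffled, any drift falls on both stages alike, adding scatter that should be small beside a tenfold biological range. Written criteria and a fixed classifier limit it further.

Another is that PPIB is abundant, so spots will merge in strongly expressing cores. Counting each cluster as one object would compress the upper scores, while estimating spot equivalents from cluster area would recover some of the range. Either way, equal expression distributions undergo the same compression, so it cannot separate the stages.

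The decoded plot should show two broad, largely overlapping clouds of roughly 250 cores each, with similar medians and spreads. Scores will vary severalfold within each stage, approaching tenfold if clusters are handled well. Any gap between the medians should be small and consistent with sampling variation, with no systematic trend by stage.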